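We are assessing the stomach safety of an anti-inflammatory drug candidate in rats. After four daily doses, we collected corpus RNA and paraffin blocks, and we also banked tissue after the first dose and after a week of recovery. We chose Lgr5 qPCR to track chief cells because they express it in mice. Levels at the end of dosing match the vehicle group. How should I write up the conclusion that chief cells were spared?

Count the cells before drawing that conclusion. Lgr5 reports Wnt signaling as well as cell identity. In Lgr5-DTR mice given several days of diphtheria toxin, corpus Lgr5 can look normal with nearly all chief cells gone, apparently because the survivors express more. That finding has limited support and varies among labs. It also depends on the injury, since high-dose tamoxifen can lower Lgr5, so you need to test what happens in your rats.

1. Choose an independent chief cell marker, such as gastric intrinsic factor, and verify that your antibody labels basal chief cells in control rat corpus.
2. At all three time points, count positive cells per vertically sectioned gland in matched regions.
3. Express loss for each rat as 1 − (positive cells per gland ÷ vehicle mean).
4. Examine histology to distinguish missing cells from reduced staining.
5. Compare the counts with Lgr5 across the time course.

Preserved counts and normal histology would justify saying that chief cells were spared. If the cells disappear while Lgr5 holds steady, report the injury and drop Lgr5 as your measure of it.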